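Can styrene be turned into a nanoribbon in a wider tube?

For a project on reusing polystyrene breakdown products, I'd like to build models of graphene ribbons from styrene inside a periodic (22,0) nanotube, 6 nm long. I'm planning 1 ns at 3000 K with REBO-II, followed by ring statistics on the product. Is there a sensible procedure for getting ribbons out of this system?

Calibrate the C–H bond strength first. For five-membered, six-membered and fused rings in a periodic 3 nm (18,0) tube, standard REBO-II leaves fusion unfinished because hydrogen stays attached. Turning up the heat has the practical drawback of destabilizing the tube. What works there is raising only the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, which lowers an isolated bond from roughly 4.5 to 3.8 eV.

The catch is how little room you have. Ribbon windows sit inside about 1.50–1.56, and going slightly too far can yield clumps or cages, sometimes already at 1.55.

Those figures apply at around 33 guest carbons per nanometer. Your larger tube and styrene's side chain could shift them, so do this:

1. Prepare three starting packings, with an added Lennard-Jones interaction to keep the guests off the wall.

2. Run each at β = 1.4344, 1.54 and 1.60 for 1 ns at 3000 K, leaving all hydrogen in the box.

3. Get the hexagon count and the mean distance of the guest atoms from their best-fit plane. Ring statistics alone can make a cage look good.

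4. If any values repeatedly give flat ribbons, choose the smallest.

5. Otherwise, find one value that leaves hydrogen-rich fragments and another that gives clumped or curled carbon, and scan between them in steps of 0.01. Coarser steps can skip the window.

6. If everything stalls, do a run with the hydrogen removed. Try larger β only if that carbon fuses.

This comparison can reveal an overshoot, but it won't tell you why the carbon curls. Insufficient hydrogen on the edges is just a candidate explanation. Also, a potential tuned to make ribbons can't show that real styrene favors them, or how fast it reacts.

Submit the nine calibration runs, and build your models with the lowest β that reproducibly delivers flat ribbons.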